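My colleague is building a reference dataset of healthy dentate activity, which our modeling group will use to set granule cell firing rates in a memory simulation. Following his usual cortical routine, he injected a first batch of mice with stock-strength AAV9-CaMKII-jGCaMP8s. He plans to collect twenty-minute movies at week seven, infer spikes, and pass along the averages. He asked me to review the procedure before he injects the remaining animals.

Switch the remaining mice to GCaMP6f, at the lowest titer that still gives readable traces. In granule cells, strongly expressed jGCaMP8s or GCaMP6s can produce generalized seizures, most often six to eight weeks after injection, exactly when he will record. His simulation could inherit epileptic firing rates as its healthy reference, a greater cost than losing small events. GCaMP6f seldom does this, although evidence is scant, so confirm the dose with weekly daylong EEG through week eight. Monitor the first batch too, since twenty uneventful minutes cannot rule out seizures.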